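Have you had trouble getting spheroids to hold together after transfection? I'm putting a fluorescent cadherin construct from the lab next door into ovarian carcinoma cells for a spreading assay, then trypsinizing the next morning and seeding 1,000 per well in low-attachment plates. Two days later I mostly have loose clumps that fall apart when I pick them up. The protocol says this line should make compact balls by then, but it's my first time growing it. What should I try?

Try seeding untransfected, mock-transfected, fluorescent protein only and cadherin-transfected cells side by side. My first suspect is transfection stress followed by trypsin, which strips cadherins, but you also need to establish that your stock makes spheroids.

If only untransfected cells compact, allow 48 hours of recovery, reduce the DNA and reagent, and seed at over 90% viability. Detach gently with brief Accutase or enzyme-free buffer, then return cells to complete medium containing calcium.

If only the cadherin group fails, suspect the construct. Ask your neighbors for the map now, because tailless or adhesion-defective reporters can interfere with native cadherin. Use a full-length version at lower expression, sorting dim cells if necessary.

If everything stays loose, look at the conditions or the line. Use round-bottom ultra-low-attachment wells, spin at 200 g for three to five minutes, and allow three to four days. Some ovarian lines only form loose aggregates, and adding about 2% Matrigel in cold medium often rescues them. Use it in every group, since it can affect spreading. If that fails, check mycoplasma and cell identity, and get a vial from whoever wrote the protocol.

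Transfer with a wide-bore tip prerinsed in medium, as ordinary tips can break even good spheroids.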